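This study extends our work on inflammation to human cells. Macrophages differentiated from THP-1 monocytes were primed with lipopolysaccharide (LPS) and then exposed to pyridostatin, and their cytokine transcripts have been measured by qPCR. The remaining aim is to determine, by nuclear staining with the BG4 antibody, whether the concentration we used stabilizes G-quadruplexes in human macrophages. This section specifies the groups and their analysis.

Ordinarily, staining would reproduce the qPCR treatments, but earlier or simultaneous LPS can prevent pyridostatin from raising BG4 signal, making a working ligand look inert. We will therefore test stabilization in unprimed macrophages, comparing pyridostatin with vehicle at the qPCR dose and duration. Within each of three independent differentiations, mean nuclear intensity with ligand will be divided by that with vehicle. Ratios consistently exceeding one will support stabilization, although only for unprimed cells. Because the interference is known from just one mouse line, a pilot will cross ligand or vehicle with LPS or medium.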